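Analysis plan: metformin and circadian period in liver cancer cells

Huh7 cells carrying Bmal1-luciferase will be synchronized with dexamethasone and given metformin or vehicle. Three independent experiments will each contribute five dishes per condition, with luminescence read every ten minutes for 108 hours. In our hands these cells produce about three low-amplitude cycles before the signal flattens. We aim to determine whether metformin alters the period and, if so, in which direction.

Any claim of direction will rest on five estimators analyzed separately. In weak rhythms, changes in waveform can displace each landmark differently, so the same traces can show significant shortening and significant lengthening. A small p-value cannot expose a bias that all dishes share.

1. We will remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Every estimator will use hours 24 to 96.

2. To assess rhythmicity, we will separately remove an exponential trend from each raw trace and test its circadian spectral peak against a background proportional to 1/frequency². We will report the fraction passing per group, because barely rhythmic controls make an unreliable reference.

3. Each dish will receive five periods: τ from y = A·exp(−kt)·cos(2πt/τ + φ), and the mean intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. These will never be merged into one outcome.

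4. We will plot, by group, each dish's coefficient of variation, the standard deviation of its five periods divided by their mean. A few percent is reassuring, whereas around 10% means a spread of over two hours. These are rough guides and have not been validated as cutoffs.

5. For each estimator, we will test the difference in group means with 10,000 label permutations within experiments, applying a Bonferroni threshold of 0.01.

6. All five differences will be reported. If their signs agree, we will give the direction and range, even where some miss significance. An effect confined to one estimator will be labeled tentative. If significant effects oppose each other, we will conclude: "No consistent period change could be established, because the direction depended on the method."

7. Any fitted amplitude will be checked against peak-to-trough heights, and fitted damping against 1 − (second-cycle amplitude/first-cycle amplitude).

Evidence on how often reversals occur is thin, and no estimator is known to be most accurate. We will therefore check our conclusion with Per2-luciferase or longer recordings.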